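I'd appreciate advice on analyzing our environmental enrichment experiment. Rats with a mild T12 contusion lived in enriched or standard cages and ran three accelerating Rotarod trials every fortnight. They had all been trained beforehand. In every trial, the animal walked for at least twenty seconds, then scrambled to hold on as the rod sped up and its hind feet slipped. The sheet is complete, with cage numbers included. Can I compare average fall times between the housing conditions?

Yes, use the latencies as recorded. Fall times become misleading when injured rats make no effort to hold on and those refusals are scored as zero, mixing willingness with ability. Your animals walked and fought to stay up on every trial, so each time reflects a real attempt and there is nothing to reclassify.

Average each rat's three trials per session. Fit a mixed model with housing, session and their interaction, including random effects for cage and rat. Check the residuals, then report the housing differences with confidence intervals.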